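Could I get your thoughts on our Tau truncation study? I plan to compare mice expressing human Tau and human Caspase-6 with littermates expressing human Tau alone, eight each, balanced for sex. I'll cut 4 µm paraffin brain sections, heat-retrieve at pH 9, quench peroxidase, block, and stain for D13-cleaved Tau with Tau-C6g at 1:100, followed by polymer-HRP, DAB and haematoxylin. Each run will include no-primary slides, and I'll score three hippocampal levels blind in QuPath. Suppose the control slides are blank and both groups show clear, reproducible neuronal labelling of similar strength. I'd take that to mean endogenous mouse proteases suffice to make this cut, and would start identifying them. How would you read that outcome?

What could make both groups equally brown? Blank no-primary slides largely exclude endogenous peroxidase and stray polymer binding. They tell us nothing about what Tau-C6g itself binds, because it is absent from those slides. Cleavage by mouse enzymes is plausible, since both groups retain their own Caspase-6, but we need to compare the amounts of possible targets.

Suppose, as a rough illustration, that 1% of the Tau is cut at D13. Intact Tau then outnumbers the fragment about a hundred to one, and it contains the same residues, lacking only the free end. Even an antibody with a hundredfold preference for that end could give comparable signals from both forms. If cleavage is rarer, intact Tau dominates. Both groups express the same human Tau, so similar staining is just what we would expect. An unrelated neuronal protein exposed by retrieval could give the same result.

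Detection can flatten differences too. Assuming a stock near 1 mg/mL, a 1:100 dilution gives roughly 70 nM antibody, enough to favour weak binding well after high-affinity sites have filled. Polymer-HRP amplifies that binding, and DAB approaches a plateau, so severalfold differences in real cleavage might look alike. Scoring in QuPath cannot recover information lost during staining.

I would read this outcome as neuronal immunoreactivity of unproven identity, and I'm confident it is too weak a basis for a protease search, although the hypothesis could be right. We should first titrate the antibody on both groups alongside identically processed Tau-null brain, looking for unsaturated staining that depends on Tau. We should then test cleavage specificity under those conditions, using paraffin-embedded cells expressing comparable amounts of either the D13-cleaved fragment or uncleavable full-length Tau. The search becomes worthwhile if the Tau-only mice and fragment remain positive while the null brain and uncleavable Tau stay blank.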